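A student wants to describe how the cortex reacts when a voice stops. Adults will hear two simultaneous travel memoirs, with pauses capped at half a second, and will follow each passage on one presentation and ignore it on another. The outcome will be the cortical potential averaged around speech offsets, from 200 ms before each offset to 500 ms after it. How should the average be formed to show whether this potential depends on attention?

Average the EEG around the offsets in the ordinary way, with no pause mask. The reason follows from how the recording arises.

Assume that responses add linearly, and that other activity has no consistent timing relative to the chosen talker's offsets. In condition c, the EEG is then

y(t) = Σ p_c(t − t_k) + n(t),

where t_k are the offset times, p_c is the potential associated with an offset, and n is everything else. Assume also that the offsets are far enough apart for overlap to be small. Averaging K epochs gives

A_c(τ) = (1/K) Σ y(t_k + τ) ≈ p_c(τ) + (1/K) Σ n(t_k + τ).

The last term shrinks as K grows, leaving the desired potential.

Trouble arises when such recordings are deconvolved to measure the brainstem. There, the attention-dependent p_c is smeared into a slow shift across zero lag and can be misread as a change in wave V. That analysis calls for zeroing the EEG during either talker's long pauses.

Here, however, p_c is the outcome. Multiplying by a mask m(t) that is zero throughout each selected pause would give

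(1/K) Σ m(t_k + τ)·y(t_k + τ) = 0

at every lag inside the pause. The response being measured would be erased.

The procedure is therefore as follows.

1. Mark the start of each silence exceeding 490 ms in each talker's separate audio.
2. Filter the continuous EEG with a passband that retains slow cortical activity, and align it with the audio.
3. Cut epochs from −200 to 500 ms, reject artifacts, and subtract each epoch's pre-offset mean.
4. Average attended and ignored epochs separately for each listener.
5. Test the paired difference across listeners.

Because each passage is heard in both roles, story differences are already controlled. Use the unmasked difference as the measure of attention's effect.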